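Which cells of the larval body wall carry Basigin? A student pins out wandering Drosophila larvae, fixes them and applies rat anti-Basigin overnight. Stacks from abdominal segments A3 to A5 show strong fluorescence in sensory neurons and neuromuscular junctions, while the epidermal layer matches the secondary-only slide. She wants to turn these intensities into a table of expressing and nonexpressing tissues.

Roughly, signal = background + protein amount × fraction detected. That fraction depends on both tissue and preparation. Bright neurons establish it only for neurons. In epidermis fixed first, it can approach zero, so signal equals background even with Basigin present.

It follows that binding should precede fixation. Give live fillets primary in detergent-free saline for 15 minutes, rinse, then fix. Afterward use Tween-20, which this antibody reportedly requires instead of Triton X-100. The mechanism is unknown, so compare both orders and check a GFP trap before completing the table.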